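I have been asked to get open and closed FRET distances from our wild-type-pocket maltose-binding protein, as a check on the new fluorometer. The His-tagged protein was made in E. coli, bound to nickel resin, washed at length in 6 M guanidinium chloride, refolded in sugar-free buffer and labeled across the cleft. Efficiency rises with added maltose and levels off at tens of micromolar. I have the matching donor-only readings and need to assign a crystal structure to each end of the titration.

Could the sugar-free sample already be closed? That is a concern when MBP with a wild-type pocket comes from mammalian cells, where it can apparently keep a host ligand through washing and ion exchange. It then ignores maltose, and I would need W340A and 10 mM maltose to get both states. But this batch is bacterial and was washed while unfolded, and it switches at the expected concentrations. No mutation is needed. I will assign plain buffer to the open structure and the plateau to the closed one, then calculate distances as usual.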